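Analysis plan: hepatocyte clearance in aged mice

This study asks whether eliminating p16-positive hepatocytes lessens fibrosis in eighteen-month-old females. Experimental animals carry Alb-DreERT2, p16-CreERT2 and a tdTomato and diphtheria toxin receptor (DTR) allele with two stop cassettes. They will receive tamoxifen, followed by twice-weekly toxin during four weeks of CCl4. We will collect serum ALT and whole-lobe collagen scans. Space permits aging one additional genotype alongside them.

**Primary comparison.** We will estimate the difference in mean collagen area, with its confidence interval, between experimental mice and Alb-DreERT2 plus DTR littermates. Both groups will receive identical tamoxifen, toxin and CCl4. Dre leaves hepatocytes generally dependent on one stop, whose read-through could cause toxin-induced scarring. A p16-CreERT2 plus DTR comparator would lack this background and could bias the estimate toward harm.

**Regional analysis.** Blinded readers will also score each zone. Because CCl4 chiefly affects zone 3, periportal or midlobular collagen in both groups will be flagged as possible off-target injury.

**Preliminary check.** This artifact is sparsely documented and its mechanism is unproven. We will therefore first give comparator mice tamoxifen and either toxin or vehicle for the full period, without CCl4, and measure ALT, cell death and collagen. Absent tdTomato will not count as evidence of safety.

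**Decision rules.** We will adopt the shortest effective course, revalidate any extension past four weeks, and change systems if background approaches the anticipated effect.

**Limitation.** The p16 knock-in and Cre activity will be reported as unmatched.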